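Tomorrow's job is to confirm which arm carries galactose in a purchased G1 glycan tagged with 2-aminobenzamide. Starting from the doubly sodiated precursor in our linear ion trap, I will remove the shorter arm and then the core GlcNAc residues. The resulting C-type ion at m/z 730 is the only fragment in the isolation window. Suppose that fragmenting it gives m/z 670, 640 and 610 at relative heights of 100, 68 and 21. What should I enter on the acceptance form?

Those peaks are the losses of 60, 90 and 120 Da from the branching mannose, and their proportions tell me how the remaining, longer arm is attached.

The occasion for departing from the standard 1→6 reference is when the 3-arm is the last piece removed. Made that way, the fragment from 6-G1 gives roughly 4:6:1, and its leading 90 Da loss can be mistaken for a sign of 1→3. My sequence ends with removal of the core, and nothing else is isolated with the ion. The ordinary reference of 5:3.5:1 therefore applies, with allowances of 1 on the middle value and 0.5 on the last.

Dividing the supposed heights by 20 gives 5:3.4:1.05, comfortably inside those ranges. A 1→3 linkage would put m/z 640 at five or more times the height of either neighbor, whereas here it is smaller than m/z 670.

That one spectrum would settle the job. I would record the galactosylated arm as 1→6-linked and accept the material as 6-G1.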